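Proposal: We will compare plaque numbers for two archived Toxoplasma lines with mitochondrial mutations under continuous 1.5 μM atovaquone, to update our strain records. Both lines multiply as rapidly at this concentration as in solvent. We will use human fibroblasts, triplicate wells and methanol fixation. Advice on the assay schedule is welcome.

Review: Scoring mutants once under stress invites the question of whether the endpoint comes before they can respond. When it does, delay is recorded as loss, much as horse neutrophils appear weak if their late burst of activity is recorded over a window designed for other mammals. Toxoplasma with faulty mitochondrial DNA repair can suffer this fate, surviving atovaquone without visible plaques until around day 12.

That error requires slow growth under drug. Both of your lines multiply at full speed at the intended concentration, so their plaques will be ready on time.

I recommend the standard assay. Seed about 500 tachyzoites per well and allow 4–5 hours for invasion. Replace the medium with drug or matched solvent, and fix all plates together at days 5–7, while plaques are distinct. Express each treated count as a percentage of its solvent count.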